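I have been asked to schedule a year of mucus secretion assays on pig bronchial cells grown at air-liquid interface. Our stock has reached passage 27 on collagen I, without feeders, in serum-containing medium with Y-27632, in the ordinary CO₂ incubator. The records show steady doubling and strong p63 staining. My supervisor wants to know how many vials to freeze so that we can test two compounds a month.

Before counting vials, I need to know whether they will yield an epithelium. These cells were expanded in ambient oxygen, and near passage 30 such cells almost always detach within about two weeks of airlift. Doubling and p63 cannot reassure me, since both look normal beforehand. Lowering oxygen during differentiation would not save them either.

I will therefore build the bank from a fresh isolate, expanded throughout at 2% O₂ and 5% CO₂ in our present medium with 10 µM Y-27632, freezing as I go. Inserts will differentiate in ambient oxygen with the inhibitor retained, because withdrawing it tends to open gaps in late-passage sheets.

Each donor gets a three-week pilot at the assay passage, with and without inhibitor. I will follow attachment and resistance, then stain separately for mucins and cilia. The evidence comes from one laboratory, so our existing stock can run alongside as a check. Even good late cultures differentiate less than early ones, so I will set the vial count once I know they make enough mucus to measure.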